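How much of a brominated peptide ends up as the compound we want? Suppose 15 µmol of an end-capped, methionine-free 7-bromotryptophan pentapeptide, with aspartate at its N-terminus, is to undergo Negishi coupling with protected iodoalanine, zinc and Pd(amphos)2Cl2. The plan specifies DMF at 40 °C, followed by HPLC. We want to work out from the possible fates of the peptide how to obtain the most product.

The peptide ends mainly as product (P), remaining bromide (B) or debrominated material (D). Conversion, (P + D)/(P + B + D), counts losses as successes, so the quantity to maximize is P/(P + B + D).

Such 7-bromo pentapeptides dissolve poorly in DMF, and P is often small. DMSO dissolves them and raises P, probably because more peptide is available to react. Debromination persists even in solution, so expect nearly half product and about a quarter D. Therefore replace the DMF with anhydrous DMSO, and measure all three species separately.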